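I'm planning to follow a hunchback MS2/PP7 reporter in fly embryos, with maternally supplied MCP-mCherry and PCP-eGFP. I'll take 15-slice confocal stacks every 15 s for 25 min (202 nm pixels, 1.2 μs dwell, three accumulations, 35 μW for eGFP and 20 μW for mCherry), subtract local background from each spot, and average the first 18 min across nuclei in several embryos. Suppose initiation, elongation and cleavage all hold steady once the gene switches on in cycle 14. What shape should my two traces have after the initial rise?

I expect each signal to build until transcripts leave as fast as they arrive. For a reporter of roughly 5 kb, elongation at 2–3 kb per minute and cleavage taking a few minutes give a residence time of around five minutes, well inside my window.

Could bleaching tilt the plateau? Each pixel receives 3.6 μs per slice, or about 4 ms across 72 stacks. At these powers, that is roughly 200–300 J/cm² per colour, enough to matter for a trapped fluorophore. However, each transcript stays for only about a quarter of that exposure, and new loops recruit protein from a pool exchanging with a much larger, unilluminated embryo. Bleaching during a transcript's stay mainly lowers the plateau by a constant factor. A sustained decline requires the free pool to darken, and replenishment over minutes should keep that modest. Comparing spots with a less frequently scanned region would check this.

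Could coat protein run out? Roughly 100 nascent transcripts bind a few thousand molecules per colour, against tens of thousands in a nucleus at plausible concentrations. Released transcripts carry some away, but import from the maternal supply replaces it. That supply has also had hours to mature, so slow mCherry maturation should add little drift.

I therefore expect both averaged traces to level off and stay approximately flat through 18 minutes. The 5′ colour should rise first, with the 3′ colour following after the travel time between cassettes, and both should plateau within several minutes of onset.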